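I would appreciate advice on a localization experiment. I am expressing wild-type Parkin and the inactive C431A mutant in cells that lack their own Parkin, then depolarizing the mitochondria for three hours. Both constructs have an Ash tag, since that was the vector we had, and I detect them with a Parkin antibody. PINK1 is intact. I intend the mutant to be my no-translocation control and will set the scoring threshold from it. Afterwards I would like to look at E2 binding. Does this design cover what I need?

Expect your intended negative control to translocate. Ash forms oligomers, and a self-associating tag, even one that only dimerizes like GST, lets C431A collect on depolarized mitochondria. A threshold based on it would hide real recruitment.

The mutant's cytosolic reputation comes from GFP and HA fusions, which depend on Parkin adding ubiquitin for PINK1 to phosphorylate. Oligomers get around that requirement, most likely because each contact with the little phospho-ubiquitin available delivers several Parkin molecules.

I would plan the localization work this way.

1. Add HA-tagged or monomeric GFP-tagged versions of both proteins. Use that C431A as your poorly recruited control and for any claim about catalysis.
2. Test all four constructs together. Wild type alone will not reveal what the tag is doing.
3. Make Ash-Parkin A320R/C431A. It is defective in phospho-ubiquitin binding and should lose recruitment.
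4. Count over 100 cells per condition in each of three experiments, including vehicle-treated cells. A Phos-tag gel can confirm phosphorylation of the Ash fusion.

This rescue is known from overexpression in a single cell line, so verify it in yours, and do not infer normal timing or mitophagy.

For E2 binding, your existing mutant is just what you need, because multivalency holds together contacts too brief to see with GFP-tagged E2s.

1. Coexpress it with E2s fused to tetrameric Azami-Green. Retain their catalytic cysteines, since ubiquitin loading strengthens binding, and trim off transmembrane anchors.
2. Photograph cells before and after depolarization to identify baseline puncta or nuclear signal. Report mitochondrial green intensity over total green intensity per cell.
3. Use Azami-Green alone and UBE2L3 F63R as specificity controls.
4. Because foci show only binding, check E2 loading and then measure ubiquitination of isolated damaged mitochondria by active Parkin over tenfold enzyme dilutions.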